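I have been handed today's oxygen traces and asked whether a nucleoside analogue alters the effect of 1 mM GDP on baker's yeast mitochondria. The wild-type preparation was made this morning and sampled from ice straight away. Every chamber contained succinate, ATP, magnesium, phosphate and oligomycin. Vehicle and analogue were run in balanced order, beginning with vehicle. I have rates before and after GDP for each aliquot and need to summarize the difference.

Does the opening trace need separate handling? It would if GDP were driving phosphorylation through ADP made by nucleoside diphosphate kinase, since fresh mitochondria can then give one large response followed by much smaller ones. But these chambers all contained oligomycin, so ATP synthase was blocked and that stimulation cannot occur. If anything, I expect GDP to lower respiration by around 10–15%.

I will keep every trace, including the first, subtract each baseline from its post-GDP rate, and compare the group means with their scatter. The balanced order handles ordinary drift.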